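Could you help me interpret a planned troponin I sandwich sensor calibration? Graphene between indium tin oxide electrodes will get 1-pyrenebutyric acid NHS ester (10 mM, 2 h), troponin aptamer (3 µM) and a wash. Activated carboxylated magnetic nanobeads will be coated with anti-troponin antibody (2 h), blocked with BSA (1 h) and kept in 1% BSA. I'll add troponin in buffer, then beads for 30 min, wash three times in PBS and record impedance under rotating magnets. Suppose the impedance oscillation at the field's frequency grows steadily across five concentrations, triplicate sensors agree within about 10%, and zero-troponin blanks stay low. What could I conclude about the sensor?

The useful feature of your readout is that it picks out whatever responds at the field's frequency. Captured troponin can shift graphene's baseline impedance through its charge, but it has essentially no magnetic response, so troponin alone is a poor explanation for a growing oscillation. The rotating magnets could also induce pickup in the leads, but that would appear in the blanks too. A modest baseline shift would not turn a small pickup into a strong dose response.

Beads might instead be retained without a true sandwich. Sticking to bare graphene, the electrodes or leftover NHS ester would happen without troponin, and your low blanks show that this contributes little. Those blanks cannot exclude beads sticking nonspecifically to captured troponin, which is a basic, rather sticky protein. To explain the curve, though, those contacts would have to survive competition from 1% BSA and three washes, and also outweigh binding by an antibody directed against that very protein. That is unlikely, and the signal would still be reporting captured troponin. Beads carrying an irrelevant antibody would settle the point if you later want to demonstrate the mechanism directly.

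You could conclude that the sensor gives a concentration-dependent response to troponin I in buffer over the tested range, with about 10% agreement between sensors and low background. By far the likeliest explanation is the intended aptamer, troponin and antibody sandwich holding more magnetic beads at the surface as concentration rises. Fit oscillation amplitude against concentration, without assuming linearity, and use that curve within the calibrated range. You can estimate a detection limit from the blank mean plus three standard deviations, provided your lowest standards lie near it. Selectivity against other proteins and performance in serum would be the next things to establish.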